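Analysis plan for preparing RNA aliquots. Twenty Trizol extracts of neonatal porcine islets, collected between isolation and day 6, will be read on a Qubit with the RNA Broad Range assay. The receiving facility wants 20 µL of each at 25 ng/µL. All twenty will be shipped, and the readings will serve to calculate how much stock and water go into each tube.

The Qubit readings will be used directly. The instrument becomes a concern with this material when its RNA IQ score is used to approve samples for RT-qPCR. Neonatal pig islet RNA is typically badly degraded on culture days 0 and 1, and IQ can appear satisfactory even when electrophoresis shows the damage. The present task uses the concentration assay to set a dilution. No sample is being declared intact, so that concern does not affect the calculation.

We will calibrate with the kit standards and read each extract, repeating any measurement outside the assay's range with an adjusted amount. Each aliquot requires 500 ng, so the stock volume in microlitres is 500 divided by the concentration in ng/µL. Nuclease-free water makes up the balance. A stock at 100 ng/µL, for example, would need 5 µL plus 15 µL of water. Stocks below 25 ng/µL will go undiluted, with their concentration marked.

The shipping sheet will report concentration and volume, and dilution will proceed without further testing.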